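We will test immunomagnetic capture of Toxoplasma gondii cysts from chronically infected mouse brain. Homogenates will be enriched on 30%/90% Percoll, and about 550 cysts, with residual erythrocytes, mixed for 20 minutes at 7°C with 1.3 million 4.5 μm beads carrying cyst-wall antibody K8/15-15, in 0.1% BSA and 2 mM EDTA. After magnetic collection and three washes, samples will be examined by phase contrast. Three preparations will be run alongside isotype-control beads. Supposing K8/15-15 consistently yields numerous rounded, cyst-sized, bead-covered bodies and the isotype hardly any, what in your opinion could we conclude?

A coat of 4.5 μm beads obscures what lies beneath, so the bodies could in principle be bead clumps or coated brain debris. However, magnetic clumping and nonspecific sticking should affect the isotype beads similarly, and those yield hardly any. Erythrocytes are far too small to form the core of a body tens of micrometres across.

An artifact would therefore have to depend on K8/15-15 itself, through cross-reaction with brain material or bridging of beads by wall fragments. To change the reading, it would need to produce most of the rounded, cyst-sized objects in all three preparations. That is unlikely, because Percoll removes much of the myelin and debris, and fragments should give irregular aggregates of varied size. Real cysts, meanwhile, are known to be present, and homogenization exposes their sturdy walls. Roughly 2,400 beads are available per cyst, while a few hundred would cover one, so heavily coated spheres are just what successful capture should produce.

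The reasonable conclusion is that K8/15-15 beads capture brain-derived cysts in an antibody-dependent manner, binding an epitope accessible on the outer wall. Recovery, purity and bradyzoite viability would need their own measurements, but the evidence for capture stands.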